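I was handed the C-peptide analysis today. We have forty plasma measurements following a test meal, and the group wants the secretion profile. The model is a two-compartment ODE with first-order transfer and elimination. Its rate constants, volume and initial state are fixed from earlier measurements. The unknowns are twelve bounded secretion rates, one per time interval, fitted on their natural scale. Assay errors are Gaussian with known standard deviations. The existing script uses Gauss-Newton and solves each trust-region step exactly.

I should keep the exact solver and run the script as it stands.

I would hesitate if I were estimating poorly determined kinetic constants. Then Gauss-Newton, BFGS and SR1 only approximate the Hessian, and exact steps usually give fewer successful starts per gradient evaluation than steps in the gradient–Newton plane, probably because they follow the approximation's errors. Reports on that are mixed, so for such a job I would try both solvers from matching starts and compare successes and their cost.

Here, though, the kinetics are fixed and linear, and my unknowns are just inputs. Predictions have the form c + Aθ, where A does not depend on the secretion rates θ. Gauss-Newton omits terms containing second derivatives of the residuals, and those are all zero. With known variances, my objective is exactly quadratic. There is no Hessian error to follow, so restricting the step protects me from nothing.

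My plan is as follows.

1. I will integrate with zero secretion to obtain c, and obtain each column of A as the response to unit secretion in one interval from a zero initial state.
2. With measurements y and W = diag(1/σ²), I will form the gradient g = AᵀW(c + Aθ − y) and Hessian B = AᵀWA.
3. I will keep the rates nonnegative, with physiological upper limits, and take exact trust-region steps until the projected gradient is negligible.
4. I will confirm that each step s changes the objective by gᵀs + ½sᵀBs. Any mismatch would point to a bug or loose integration tolerances.
5. I will repeat from a second start as a code check. The problem is convex, so the objective values should agree.
6. Before reporting the profile, I will inspect B for small eigenvalues. Neighboring rates may trade off, which would widen their uncertainty without making the curvature wrong.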